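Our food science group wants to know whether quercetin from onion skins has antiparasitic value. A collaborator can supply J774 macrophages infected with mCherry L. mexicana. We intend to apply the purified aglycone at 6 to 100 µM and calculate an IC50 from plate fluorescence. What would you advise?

Count stained amastigotes across the same doses. The related aglycones galangin, fisetin and morin raise background at tens of micromolar in tdTomato Leishmania macrophage assays, concealing the dose response. Also compare quercetin with vehicle on uninfected cells, handled identically.

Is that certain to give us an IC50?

No. Counting avoids fluorescence background, but quercetin might never halve the infection, in which case report "above 100 µM". Interference is also unproven for quercetin and mCherry, hence the comparison. Use fluorescence only at doses shown to be clean, and if counts fall while the signal doesn't, report the counts.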